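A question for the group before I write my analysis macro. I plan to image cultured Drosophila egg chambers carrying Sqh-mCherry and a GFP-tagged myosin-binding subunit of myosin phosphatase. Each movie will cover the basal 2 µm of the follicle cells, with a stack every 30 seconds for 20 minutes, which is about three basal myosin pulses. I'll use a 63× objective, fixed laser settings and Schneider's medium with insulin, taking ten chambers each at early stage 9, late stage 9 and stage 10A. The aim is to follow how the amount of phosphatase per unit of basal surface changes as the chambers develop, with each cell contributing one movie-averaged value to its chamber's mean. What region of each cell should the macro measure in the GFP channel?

The quantity wanted is amount per unit of basal surface, so the region has to capture the tagged subunit wherever it sits on that surface. During a pulse it can join the medial actomyosin fibers, return to the surrounding cytoplasm or lie near the cell edge. A mask thresholded on Sqh-mCherry or GFP would follow only the concentrated pool. Because basal fibers become more prominent over these stages, that mask would also change with development, and brightness within it could stay flat while the amount per basal area rose. A fixed central box has a related weakness, since it samples a shrinking share of each growing cell.

The full basal footprint avoids both problems, because sideways redistribution leaves its integrated signal unchanged. Protein that moves deeper than the imaged 2 µm has left the basal region and should count as a loss. Some unbound cytoplasmic protein will be included, so the result describes all the tagged subunit in the basal layer, which fits the stated aim. Signal at shared borders blurs into neighboring cells, but with nonoverlapping outlines that exchange largely cancels in the chamber mean.

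Averaging over about three pulses, and then over many cells, makes pulse phase a minor concern. Identical illumination and movie length should give similar fractional bleaching across stages, and the basal surface faces outward, so chamber growth adds little tissue to the light path. Contraction and drift do move cell boundaries, which means the outline needs to follow the cell.

The macro should therefore measure each cell's entire basal footprint, tracked frame by frame, with no intensity threshold inside it. It should sum background-subtracted GFP through the basal 2 µm, divide by that frame's footprint area and average over the movie. Confidence in this choice is high.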